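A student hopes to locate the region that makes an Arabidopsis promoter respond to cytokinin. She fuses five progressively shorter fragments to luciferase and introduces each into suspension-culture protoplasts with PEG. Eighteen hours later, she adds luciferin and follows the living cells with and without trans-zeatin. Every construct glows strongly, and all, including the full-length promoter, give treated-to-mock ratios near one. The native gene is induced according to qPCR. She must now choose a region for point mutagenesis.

**Question 1. Can she choose a region from these ratios?**

No. Mapping a loss of response requires a clear response from the full-length construct. During the eighteen hours, her plasmids were producing luciferase without hormone, and that stock probably conceals new synthesis. A ratio equals 1 + S/B, where S is hormone-dependent light and B is background, so a large B makes responsive and unresponsive fragments look alike. Rescaling to baseline cannot separate them. The qPCR shows that the cells perceive cytokinin, but a rest suitable for measuring transcripts can be too long for luciferase.

**Question 2. How should she obtain data she can use?**

Above all, she should transfect early and assay the same day. After the last wash, the cells rest for 6 hours at about 25°C. She then distributes each transfection into four or more wells per treatment, supplies 200 µM D-luciferin, and reads at 5-minute intervals for an hour. At hour 7, she adds 1 µM trans-zeatin or mock and continues at once, for up to 10 hours.

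Because this schedule has support from only one culture, she should first try the full-length construct after 4, 6 and 8 hours and overnight, judging by treated-mock separation against replicate noise. A weak responder may need 8 hours. A co-expressed type-B response regulator supplies a positive control, with empty vector equalizing DNA across transfections.

**Question 3. How does she then select the region?**

After verifying that paired wells matched before treatment, she finds each post-treatment area under the curve (AUC). She calculates both AUC(treated)/AUC(mock) and AUC(treated) − AUC(mock), since a deletion that alters basal activity can shift the ratio by itself. A segment whose removal lowers both measures beyond replicate noise, while the full-length promoter responds clearly, is a good candidate for mutagenesis.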